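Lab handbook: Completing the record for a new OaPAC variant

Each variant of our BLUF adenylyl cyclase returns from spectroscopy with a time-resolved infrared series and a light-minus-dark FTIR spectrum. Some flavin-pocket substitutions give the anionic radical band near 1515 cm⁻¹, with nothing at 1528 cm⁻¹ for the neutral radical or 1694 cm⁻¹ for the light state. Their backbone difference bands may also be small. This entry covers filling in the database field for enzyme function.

Leave the field as "not determined" until you have measured turnover under continuous light. A variant with these spectra can still approach wild-type catalytic efficiency.

1. Do not count the FTIR as confirmation of the pulsed result. Pulses report yield per excitation, and a yield below detection can fill a state lasting seconds when the lamp stays on. FTIR reports the lit fraction in light minus that in darkness, so protein that is already lit-like disappears from it. Each can miss function for its own reason.

2. Take visible spectra of dark-adapted protein before and during sustained blue illumination. A flavin red shift of even a few nanometers suggests that the lit state accumulates. It is a useful clue, though it cannot replace an assay.

3. Assay every variant beside wild type with the lamp on throughout. Couple pyrophosphate release to NADH oxidation and follow 340 nm. This step matters most, because it measures function directly.

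4. Repeat in darkness and compare absolute rates per enzyme. A raised dark rate suggests a pseudo-lit population, which shrinks both the FTIR difference and the fold activation. Fold activation alone would make such an enzyme look worse than it is.

5. Run an ATP series and fit v = kcat[E][S]/(KM + [S]), where [E] is enzyme and [S] is ATP concentration. Enter kcat, KM and kcat/KM, since a lower KM can conceal slower turnover in the ratio.

6. Verify the rates with timed, quenched reactions, adding coupling reagents after illumination. This separates the cyclase's response from any effect of light on the detection mixture.

The evidence for active variants of this kind is narrow, and some stalled variants really are inactive. We do not know how often each outcome occurs. Record low yield and dark pre-activation as possible explanations unless you have quantified them.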